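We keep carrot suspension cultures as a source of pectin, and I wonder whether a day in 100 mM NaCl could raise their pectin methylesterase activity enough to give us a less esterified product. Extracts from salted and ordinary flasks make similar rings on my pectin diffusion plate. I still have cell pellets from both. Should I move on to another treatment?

Hold on to salt for now. It may speed up the enzyme your cells already contain, an effect that disappears once both extracts sit in the same gel.

Use NaCl-free extraction buffer containing 500 mM KCl. Divide each extract evenly between a plain gel and one cast with 100 mM NaCl, and look for wider rings on the latter. Then compare pectin from both pellets by 2F4 dot blot at equal sugar loading, where stronger binding indicates de-esterification. I am extrapolating from Arabidopsis, so base your decision on the carrot pectin itself.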